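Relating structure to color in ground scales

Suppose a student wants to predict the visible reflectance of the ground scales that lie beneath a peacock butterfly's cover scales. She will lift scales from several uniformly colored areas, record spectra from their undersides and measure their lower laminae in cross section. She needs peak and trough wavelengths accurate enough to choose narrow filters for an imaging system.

Most people would start by entering the sectioned thickness into an ideal film model with index 1.56. That explains spectral shape, but it can miss exact wavelengths. In Junonia and Precis cover scales, observed features can be about 60 nm redder, corresponding to about 20 nm of extra fitted thickness. Laboratories differ in what they find, and for ground scales of another species the shift is something to check for.

The student should first verify both instruments with a known film. She should then average the model over her measured thicknesses and illumination angles, and calculate observed minus predicted wavelength for peaks and troughs in patches of different hues. Small, directionless differences need no adjustment. If they share a direction, she should add their mean to her predictions, reserving some patches from that calculation.

Success is not guaranteed. This is a sensible first remedy of unestablished accuracy, and it cannot show which thickness is true. She should choose filters from corrected predictions only if they fit the reserved patches better, and otherwise from her measured spectra.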